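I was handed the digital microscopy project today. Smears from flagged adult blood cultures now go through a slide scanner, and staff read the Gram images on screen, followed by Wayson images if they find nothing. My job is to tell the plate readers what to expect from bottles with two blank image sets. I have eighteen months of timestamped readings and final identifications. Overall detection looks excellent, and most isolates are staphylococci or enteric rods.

That overall figure mainly reflects common, easily seen bacteria, so it cannot tell me what remains. Scanning still samples only a drop, and yeasts can escape both stains often enough to outweigh their rarity. My provisional guess is about half yeasts, mainly Candida albicans, though I must check that for this scanner. Using the original readings, I will count each group's Gram detections (G), Wayson-only detections (W) and double misses (M). Then I will compare W/(W+M) and M/(G+W+M) across groups, and rank them by their share of all M.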